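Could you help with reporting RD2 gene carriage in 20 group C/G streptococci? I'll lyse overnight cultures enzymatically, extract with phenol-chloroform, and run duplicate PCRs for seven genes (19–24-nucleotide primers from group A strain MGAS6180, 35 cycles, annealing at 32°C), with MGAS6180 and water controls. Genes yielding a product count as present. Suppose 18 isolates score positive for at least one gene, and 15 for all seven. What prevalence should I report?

Consider what one of your primers experiences. At 19–24 nucleotides, it probably melts from its perfect target at roughly 55–65°C. In every cycle you cool it to 32°C among about two million base pairs of streptococcal DNA, where a short match at its 3′ end can hold it at many unrelated sites. The polymerase extends it as the tube warms. Wherever two such events face each other closely enough, the product acquires perfect primer sites and amplifies efficiently thereafter.

Using group A primers in related streptococci is reasonable in itself, but annealing some 20°C or more below normal for 35 cycles makes stray products likely. Because any product counts as presence, this could account for many of your positives, even across all seven genes. Duplicates will repeat the same mispriming, water contains no genome to misprime on, and MGAS6180 shows only that the primers work when the target is there. RD2 is mobile and may really be in some isolates, but this scoring cannot tell you which.

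I wouldn't report a prevalence yet. The 90% (18/20) and 75% (15/20) figures describe low-stringency amplification and may substantially overstate carriage. Optimise annealing on a gradient, probably around 50–60°C, using MGAS6180 and a sequenced RD2-negative strain, ideally group C or G. Then retest all 20, count only bands of the expected size, and sequence representative products for each gene. Where bands disappear, hybridisation or genome sequencing can distinguish absence from divergent primer sites. Report per-gene prevalence from those confirmed results.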